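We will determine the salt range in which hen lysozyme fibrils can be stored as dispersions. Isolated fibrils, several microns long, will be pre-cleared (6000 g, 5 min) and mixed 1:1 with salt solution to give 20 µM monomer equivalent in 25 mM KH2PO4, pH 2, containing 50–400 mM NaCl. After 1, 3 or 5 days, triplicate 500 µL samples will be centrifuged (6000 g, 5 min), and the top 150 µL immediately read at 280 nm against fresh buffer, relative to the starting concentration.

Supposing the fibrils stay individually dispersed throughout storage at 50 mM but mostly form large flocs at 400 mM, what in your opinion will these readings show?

Let's follow the protein from the stock. Pre-clearing removes existing clumps, so we start with material that survives this very spin. After mixing we have about 0.29 mg/mL, giving an A280 near 0.75 in a 1 cm path, plus some scattering. Each sample holds roughly 145 µg, and coating the tube wall would take only a microgram or so.

During storage, could the fibrils turn into something that always stays in the supernatant? Acid can release monomer or peptides, which absorb at 280 nm too. But much of the protein would have to dissolve to hide flocculation, and mature lysozyme fibrils are stable at pH 2 over days at ordinary storage temperatures. We expect only a small soluble background.

Now we spin. Could fibrils several microns long pellet even when separate? A thin rod's sedimentation depends mainly on its thickness and only weakly on its length. Taking a rough 50 to 200 S, we get only 0.1 to 0.4 mm of travel in five minutes. Our top 150 µL is several millimetres deep, so we lose little, as the pre-clearing already suggested.

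Could the flocs instead be too watery to sink? Even a floc 20 µm across containing just 0.1% protein by volume would move roughly centimetres per minute. A tube-spanning gel might resist, but we have discrete flocs, and at this dilution they should compact well below the layer we sample. We leave them behind by pipetting promptly, and neither NaCl nor phosphate adds appreciable absorbance.

So at 50 mM we should read close to the starting value, roughly 90 to 100%, on days 1, 3 and 5. At 400 mM we should read a small fraction of it once the flocs have formed, representing the remaining free fibrils and soluble protein. The assay will distinguish the two states, and the intermediate salt concentrations will locate the storage limit.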